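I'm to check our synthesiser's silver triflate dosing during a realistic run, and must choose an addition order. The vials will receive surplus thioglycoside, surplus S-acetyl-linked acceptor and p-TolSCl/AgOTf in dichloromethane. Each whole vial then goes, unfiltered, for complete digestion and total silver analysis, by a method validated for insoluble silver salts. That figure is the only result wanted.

Precipitated silver chloride would be the obvious worry, but the assay includes the solids.

I do notice a reagent meant for one partner meeting a related group on the other, which invites side reactions. With a sulfur-seeking promoter and a thioester acceptor, premixing can leave almost no glycoside, probably through attack on the linker. If I wanted product, I would let the donor consume the promoter first.

To mislead me, however, that chemistry would have to change the quantity being measured. It may well happen, but it cannot create or remove silver, and everything in the vial gets digested. The sugars are surplus, so nothing needed is lost.

Ordinary premixing will do. I'll load donor and acceptor together, let the machine deliver the promoter, and compare total silver with the programmed dose.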